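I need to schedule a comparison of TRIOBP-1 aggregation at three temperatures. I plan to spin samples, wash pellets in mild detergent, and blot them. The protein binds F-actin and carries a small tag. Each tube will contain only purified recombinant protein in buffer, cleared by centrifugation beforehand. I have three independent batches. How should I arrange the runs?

I'm reading sedimentation as aggregation for a protein that can attach to a large structure. That overcounts whenever the structure comes down carrying normal protein. In brain, this is probably why mild TRIOBP-1 pellets can weaken while aggregates become commoner, and why tissue needs harsher washes shown to clear actin and spare a known aggregate.

But that requires filaments, and my tubes contain no actin. There is no cytoskeleton-bound pool to count, so the mild wash will do.

I'll run one batch per day, with all three temperatures side by side and equal incubation times. I'll load matching shares of input, supernatant and pellet, and compare the fraction pelleted, treating batches as my replicates.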